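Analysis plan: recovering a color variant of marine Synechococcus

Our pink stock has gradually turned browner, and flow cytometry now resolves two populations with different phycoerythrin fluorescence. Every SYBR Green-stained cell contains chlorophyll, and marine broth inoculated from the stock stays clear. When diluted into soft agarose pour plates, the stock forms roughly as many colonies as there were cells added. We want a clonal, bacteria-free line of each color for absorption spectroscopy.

We will use ordinary pour plates. Spotting cells onto a filter above live helper bacteria is worthwhile when contaminants can swim to colonies and isolated cyanobacteria fail without their support. This stock has no detectable heterotrophs, and its cells already form colonies unaided, so neither difficulty applies. We will plate a dilution series, pick well-separated colonies of each color from the sparsest plates, and grow them in liquid medium. After scale-up, we will repeat the broth and staining checks and then record the spectra.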